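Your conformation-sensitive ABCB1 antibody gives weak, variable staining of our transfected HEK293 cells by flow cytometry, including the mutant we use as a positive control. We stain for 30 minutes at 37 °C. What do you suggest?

Assuming this is UIC2, my best bet is that too little transporter is in the conformation it recognizes. Preincubate with 10 µM cyclosporin A or 1 µM tariquidar for 10 minutes at 37 °C, and keep the drug present during staining. However, if your control mutant is locked in the reactive state, its weak signal makes surface expression or the staining reagents likelier culprits.

Split one harvest and stain with UIC2 alone, UIC2 plus inhibitor, and a conformation-insensitive surface antibody such as MRK16. Include untransfected cells, an isotype control and a viability dye.

- If the inhibitor restores staining, conformation was limiting. Use that sample as your maximum signal.
- If both antibodies are weak, suspect transfection or trafficking. Stain at 48 hours, gate on a cotransfected fluorescent marker, and check for mature glycosylated protein by western blot.
- If only UIC2 stays weak, titrate a fresh aliquot from about 2 to 20 µg/mL at a fixed cell number, and use PE or APC detection.

Use live, unfixed cells detached with EDTA, and stain in prewarmed buffer in a water bath for consistent temperature. Wash cold and do any secondary staining on ice. Avoid vanadate, which suppresses UIC2 binding.

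If staining remains erratic, test the antibody on an established ABCB1-overexpressing line, then move to stable transfectants if it passes.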